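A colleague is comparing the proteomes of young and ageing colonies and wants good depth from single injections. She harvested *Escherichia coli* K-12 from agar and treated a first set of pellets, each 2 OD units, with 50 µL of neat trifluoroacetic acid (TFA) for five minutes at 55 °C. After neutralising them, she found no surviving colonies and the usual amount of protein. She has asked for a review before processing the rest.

Her preparation is appropriate, and she should continue. Brief TFA treatment becomes a concern when it is carried over to *Staphylococcus aureus*, where it can cost more than half of the peptide identifications, or to an organism whose response is unknown. Killing and protein yield can look normal in those cases, so a comparison with bead-beating is needed before relying on the acid.

These pellets are ordinary laboratory *E. coli*, for which TFA gives depth comparable to bead-beating. Changing methods or adding a lysis comparison would take time with little prospect of gain. She can finish the job as follows.

1. She should keep each remaining pellet near 2 OD units and process young and ageing samples together, so that colony age is not confounded with preparation batch.
2. Working in a fume hood, she should add 50 µL of neat TFA and incubate at 55 °C for 5 minutes.
3. She should neutralise each tube with 450 µL of 2 M Tris base and measure protein to set the digest input. Her normal inactivation check still applies.
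4. She should take equal protein amounts through her usual reduction, alkylation, digestion and cleanup. If she uses SP3, 20 µg of protein goes onto 150 µg of beads in 70% ethanol, followed by three washes with 80% ethanol and one with acetonitrile. The reduced and alkylated protein is then digested with 1:50 trypsin at 37 °C overnight.
5. She should inject equal peptide loads in random order with a single acquisition method, then compare the two ages across biological replicates.

For her routine report, she can divide the number of proteins supported by two or more peptides by the number of protein-coding genes. Single injections often reach 35–55%, depending on the instrument. There is no reason to make the acid step hotter or longer, which would risk hydrolysis. The remaining pellets can go ahead as planned.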